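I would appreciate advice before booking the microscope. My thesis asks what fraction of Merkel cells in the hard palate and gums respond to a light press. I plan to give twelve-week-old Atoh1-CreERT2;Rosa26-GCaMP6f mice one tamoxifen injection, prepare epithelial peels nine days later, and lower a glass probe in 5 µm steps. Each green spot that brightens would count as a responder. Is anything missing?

Your green spots need an identity. That cross labels mostly non-Merkel cells in both tissues, and they can respond to pressing too, so your fraction would mix cell types.

Breed VGLUT3-Cre;Rosa26-GCaMP6f mice for this project. Co-stain each region for GFP and keratin 8, and accept a labeled population when about nine in ten of its cells carry keratin 8. Score one cell body at a time. In gums, use clusters only, as most scattered cells lack the marker. Then divide responding cells by all cells tested within each accepted population.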